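"No terminal galactose" is the hasty verdict when a zebrafish egg sugar chain survives bovine testis galactosidase. Yet the chain may end in galactose joined to another galactose, a cap that this enzyme fails to cut.

"No protein" is equally hasty when a blot goes blank after sugar removal by PNGase F. An antibody spanning the attachment site may stop binding, possibly because an amino acid there changes. Each detector misses a variant of its target.

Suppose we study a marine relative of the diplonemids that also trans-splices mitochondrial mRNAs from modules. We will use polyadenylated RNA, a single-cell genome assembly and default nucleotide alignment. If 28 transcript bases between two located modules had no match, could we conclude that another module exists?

Here too, absence is inferred from one selective test, which a changed target could escape.

| Detector | Form missed | False inference |
|---|---|---|
| Enzyme | Capped chain | No terminal galactose |
| Antibody | Digested protein | Protein lost |
| Aligner | Edited module end | Extra module |

In diplonemids, clustered A-to-I and C-to-U editing truncates matches, making module ends resemble mini-modules. In a relative this is only a suspicion, but test it before raising the count. Extend both neighbours into their genomic flanks, permitting only A-to-G and C-to-T differences from DNA to cDNA. A full fit, with DNA reads excluding variants, supports longer modules. Otherwise, search all contigs and raw reads with that tolerance, and leave the stretch unassigned meanwhile.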